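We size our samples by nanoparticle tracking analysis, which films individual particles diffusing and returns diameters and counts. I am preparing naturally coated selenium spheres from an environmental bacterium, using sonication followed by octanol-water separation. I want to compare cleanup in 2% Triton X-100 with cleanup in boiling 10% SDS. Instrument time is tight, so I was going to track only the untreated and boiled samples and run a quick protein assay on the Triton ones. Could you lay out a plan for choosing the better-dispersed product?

Put the Triton samples on the tracking instrument too. Triton strips less of the lipid-rich cap than boiling SDS but can aggregate the particles more, which a protein assay would miss. Tracking infers size from diffusion, so a cluster registers as one larger particle.

1. Divide three independent batches into untreated, Triton (2%, 27°C, 20 minutes) and SDS (10%, 100°C, 30 minutes) portions. Add SDS portions boiled for 0 and 10 minutes. Wash everything twice in water and measure in triplicate.
2. Track each portion in water with consistent settings. Compare whole distributions and counts per unit mass. Fewer, larger objects suggest aggregation. Measure zeta potential as well.
3. Examine several electron microscopy fields, since large clusters may escape tracking while single particles remain visible.
4. For composition, pellet and resuspend separate aliquots, assaying their supernatants apart.
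5. Measure carbohydrate directly on the particles with phenol-sulfuric acid at 490 nm. Add chemically made selenium nanoparticles to the sugar standards to match each sample's background.
6. Spot particles on filter paper for protein. Rinse in methanol, stain with Coomassie, destain, and read the eluted dye at 595 nm against albumin.
7. Extract lipid in 2:1 chloroform:methanol and read a sulfo-phospho-vanillin assay at 540 nm against oleic acid. Saturated fatty acids go undetected.
8. Convert each component to an amount per milligram of dry particles, and take 1 − treated/untreated as its fractional loss.

Choose on the sizing and images, and use the assays to learn what coating remains. SDS is not automatically the winner. The same strain can give no significant size change or progressive growth with cap loss, for reasons still unknown, and your boiling series will show which applies. The evidence for Triton causing more clumping is narrow and results elsewhere are mixed, so confirm the order before adopting either wash.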